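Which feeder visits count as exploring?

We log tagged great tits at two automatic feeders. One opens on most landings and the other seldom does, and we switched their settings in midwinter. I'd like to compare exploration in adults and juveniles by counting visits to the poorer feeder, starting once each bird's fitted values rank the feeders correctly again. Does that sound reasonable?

The poorer feeder is now the bird's old favourite, so stronger habit raises your count without any extra exploring. Waiting for the values doesn't help, since habit can outlast them by dozens of visits.

Compare the age groups on lower-value choices during the stable period before the switch, when habit favoured the better feeder. Then score post-switch lower-value choices separately towards the old and new feeders. Generally more random birds should score higher in both periods. An excess only towards the old feeder suggests, but doesn't prove, habit or slow relearning.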